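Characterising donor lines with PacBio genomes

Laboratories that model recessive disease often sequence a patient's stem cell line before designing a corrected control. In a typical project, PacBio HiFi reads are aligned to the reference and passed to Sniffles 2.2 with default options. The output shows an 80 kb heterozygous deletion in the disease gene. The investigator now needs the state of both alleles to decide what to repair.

One accurate call leaves the genotype open until dosage has been measured across the gene. Sniffles applies a coverage test to events over 50 kb, whichever instrument produced the reads. A heterozygous deletion retains about half its flanking depth, near the ceiling of about 0.66, so a second, larger deletion may be filtered out.

Begin by graphing binned depth over the locus and a few megabases around it. Multiply each bin's ratio to the diploid baseline by two to obtain copy number. Then call again using `--long-del-coverage 1.5 --long-dup-coverage 1.1`, retaining new events only when depth and junction reads support them. Deletions may return this way, whereas large gains can resist both tuning and realignment and must be assessed by depth or optical mapping.

Two variants require phasing by reads or optical maps. A lone deletion is accepted only when other exons have normal dosage and relaxed and small-variant calling find nothing else credible. Experience with these settings is limited and comes from Nanopore data, so validate a HiFi workflow on known deletions and gains.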